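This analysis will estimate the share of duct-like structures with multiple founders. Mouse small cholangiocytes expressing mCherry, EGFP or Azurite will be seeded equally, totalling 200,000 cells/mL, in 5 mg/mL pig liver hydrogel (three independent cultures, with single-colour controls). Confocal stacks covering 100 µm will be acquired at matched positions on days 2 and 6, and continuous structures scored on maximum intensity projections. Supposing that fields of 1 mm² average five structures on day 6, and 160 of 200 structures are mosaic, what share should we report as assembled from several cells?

Single-colour controls reveal bleed-through, but cannot show false mosaics created when differently coloured structures overlap in projection, so that error does not cancel. Each field, however, samples only 0.1 µL, initially holding about 20 cells and later five structures. For structures roughly 200 by 30 µm, perhaps a fifth would overlap a neighbour by chance. Only two thirds of those pairs would differ in colour, and about half would be separated in depth. False mosaics would therefore be roughly 5–10%, far short of 80%, and doubtful cases can be checked in the original slices.

The opposite error arises because founders can share a colour. Two founders match one third of the time, three match one ninth of the time, and four match once in 27. Pairs alone could yield only 67% mosaics, so the result suggests that many structures have three or more founders. Assuming three would raise the estimate to 90%, and four to 83%, but the founder number is unknown.

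The share to report is about 80% (160 of 200), described as the observed mosaic fraction. It misses some same-colour assemblies and may include a few overlaps, but neither changes the conclusion that most structures assemble from several cells.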